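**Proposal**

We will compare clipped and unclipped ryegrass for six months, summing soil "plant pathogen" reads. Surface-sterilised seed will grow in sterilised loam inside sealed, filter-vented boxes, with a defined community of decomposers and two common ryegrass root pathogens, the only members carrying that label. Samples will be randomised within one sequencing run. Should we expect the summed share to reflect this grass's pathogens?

**Review**

Batch effects are the obvious objection, but a single randomised run answers it.

The design also reads a pooled category as evidence about one host. That exaggerates when the pool has other contributors. In long-running outdoor pots, one fungus that probably parasitises moss can generate most of a treatment effect, despite weeding and clean unplanted controls. There, one checks hosts and refits without the dominant taxa.

That requires fungi from some other host to enter the count. Your boxes are sterilised and sealed, and both labelled members attack ryegrass. Expect the share to represent their relative abundance, although I cannot predict which way clipping will move it. Sum the reads and compare treatments as proposed.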